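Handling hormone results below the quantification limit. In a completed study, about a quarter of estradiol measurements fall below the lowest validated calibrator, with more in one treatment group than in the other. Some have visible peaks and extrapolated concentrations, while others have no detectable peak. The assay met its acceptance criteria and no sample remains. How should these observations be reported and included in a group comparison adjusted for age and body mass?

Report both kinds as below the lower limit of quantification (LLOQ), and keep them in the analysis as left-censored observations. Fit a censored (Tobit) regression of log estradiol on treatment, age and body mass, censoring at the log LLOQ. In R, survreg in the survival package does this. Exponentiating the treatment coefficient and its confidence limits gives the adjusted ratio of geometric means.

Extrapolated values have unvalidated accuracy, and an absent peak doesn't mean zero. Dropping these results or substituting half the LLOQ can bias the comparison, especially with unequal censoring.

- State the LLOQ and the number and percentage below it in each group, separating detected from undetected. Give medians and quartiles only where they exceed the limit.
- Check the lognormal assumption, and allow separate group variances if the spreads differ. Repeated measurements need a censored mixed model.
- As a sensitivity analysis, use the extrapolated values and censor only the nondetects at the detection limit, if one was established.
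- If the model fits poorly, use proportional odds regression with the same covariates and all results below the LLOQ tied lowest.

If these analyses disagree, report that the conclusion depends on concentrations the assay couldn't quantify.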